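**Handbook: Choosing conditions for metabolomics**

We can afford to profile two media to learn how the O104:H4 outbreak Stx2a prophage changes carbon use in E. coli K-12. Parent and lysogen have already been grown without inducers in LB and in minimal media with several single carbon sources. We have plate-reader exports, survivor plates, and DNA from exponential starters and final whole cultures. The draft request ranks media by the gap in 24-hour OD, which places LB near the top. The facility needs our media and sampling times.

Rebuild the ranking before submitting it. In LB, this lysogen can match its parent throughout exponential growth, then crash to around 10-30% of the parent's final OD, apparently through unprompted prophage induction. Profiling that endpoint could mistake leakage and phage replication for altered carbon use.

1. Inspect every complete curve first. Tabulate doubling time, peak OD, final OD and 1 − final/peak. A drop soon after stationary phase begins means that biomass formed and was lost, which the endpoint gap conceals.
2. Where a minimal culture shows two growth phases from LB carryover, take the doubling time from the second. That phase reflects the intended carbon source.
3. Assay a phage gene and a chromosomal reference by qPCR for every medium, since induction can differ greatly between media. Use ΔCt = Ct(phage) − Ct(reference), ΔΔCt = ΔCt(final) − ΔCt(starter), and fold increase = 2^(−ΔΔCt).
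4. Set aside conditions that combine falling OD with a large copy increase. Their yield gaps cannot be assigned to metabolism.
5. Compare defects with copy increases across the minimal media. Some amplification can occur there too. If similar increases accompany very different yields, or a defect appears without an increase, a separate metabolic cost is supported. Choose your two media from these conditions.
6. Confirm the prophage in survivors by colony PCR, so that you know the data describe lysogens. Add viable counts across any decline in the next run to check for death.
7. Schedule sampling during exponential growth, ahead of any decline, using a pilot in the actual sampling vessels. Aeration may change the pattern, and the evidence for induction is indirect and limited to few strains.
8. Reassess if the host or phage changes, pairing a new curve with a measurement of uninduced phage release. Stx2a phages vary widely, and 933W lysogens can release none detectable.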